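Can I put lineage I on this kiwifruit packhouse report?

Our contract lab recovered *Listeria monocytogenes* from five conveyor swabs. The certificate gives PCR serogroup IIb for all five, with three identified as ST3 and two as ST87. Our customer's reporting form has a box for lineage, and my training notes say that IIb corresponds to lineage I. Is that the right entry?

A lab reports IIb when its multiplex amplifies ORF2819 along with the *Listeria* genus marker, without the other serogroup markers. Certain lineage III strains give that result too, so a novel sequence type from a packhouse, with no close known relative, would need placing on a sequence tree before you named its lineage.

Your certificate shows ST3 and ST87, both well-established lineage I types, so that concern doesn't apply. Enter lineage I for all five, as your notes say. No additional analysis is needed for that box.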